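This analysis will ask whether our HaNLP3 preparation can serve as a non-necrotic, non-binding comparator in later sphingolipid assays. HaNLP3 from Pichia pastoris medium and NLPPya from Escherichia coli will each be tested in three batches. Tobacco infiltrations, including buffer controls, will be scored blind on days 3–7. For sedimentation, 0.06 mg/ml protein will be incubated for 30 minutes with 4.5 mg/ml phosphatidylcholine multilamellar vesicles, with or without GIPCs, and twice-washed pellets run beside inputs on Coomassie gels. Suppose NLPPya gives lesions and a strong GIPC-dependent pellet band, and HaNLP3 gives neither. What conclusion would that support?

I start with what the pellet band measures, which is protein that sediments with vesicles and survives two washes. Aggregation or trapped liquid could give a band too, but should also do so without GIPCs. NLPPya's GIPC dependence therefore shows that the vesicles present a usable receptor, and its lesions show that the leaves respond.

Could I be missing bound HaNLP3? A 50 µl reaction would contain 3 µg, against a Coomassie limit of roughly 0.1 µg, so I should see retention of several percent or more. Lipid is roughly 6 mM against 2–3 µM protein, so vesicle surface is ample. Provided the HaNLP3 input is clearly visible, poor staining cannot hide anything like NLPPya's binding. A weak, rapidly dissociating interaction could wash away, but that only limits the claim to stable binding.

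I also wonder about the different hosts. Pichia can glycosylate secreted proteins, whereas E. coli ordinarily does not, and a glycan might obstruct binding. It would have to block nearly every molecule in all three batches to erase both activities, and HaNLP3 belongs to the naturally non-cytotoxic downy mildew NLPs, so I don't need that explanation. More importantly, the question concerns this preparation. Even if sugars contributed, the material would still be non-necrotic and non-binding. They would matter if I attributed the difference to particular residues or to the native protein.

I would conclude that this Pichia-derived HaNLP3 preparation causes no tobacco necrosis at the tested dose through day seven and shows no detectable stable binding to GIPC-containing vesicles under conditions where NLPPya does both. That supports using it as the negative comparator in later assays at comparable concentrations and lipid compositions.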